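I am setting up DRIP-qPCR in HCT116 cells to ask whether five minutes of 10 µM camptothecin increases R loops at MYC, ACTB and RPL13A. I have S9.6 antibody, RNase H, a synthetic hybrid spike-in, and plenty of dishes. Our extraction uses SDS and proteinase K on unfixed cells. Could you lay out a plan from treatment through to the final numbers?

Most people would lyse the moment treatment ends, hoping to catch a brief response. That can wipe out transient gains and markedly weaken lasting ones. SDS denatures trapped Top1 before it religates DNA, and the nicks left behind likely allow nearby hybrids to unwind. DMSO controls have few such nicks, so the error survives in the ratio. Step 2 below matters most.

1. Treat matched dishes with drug or DMSO for five minutes. Aspirate and rinse with prewarmed PBS.
2. **Incubate in drug-free medium for 15 minutes at 37°C to allow religation.** Time every dish identically.
3. Aspirate, add room-temperature SDS/proteinase K buffer, and scrape.
4. Purify and fragment as usual. Add the spike-in, reserve input, and immunoprecipitate, including an RNase H-treated control. Neither control detects hybrids lost in extraction.
5. Calculate N = locus percent input / spike-in percent input. Induction is N for camptothecin divided by N for DMSO.
6. Process additional dishes with no recovery. Expect these to show smaller gains.
7. Check religation in parallel dishes. Lyse in 1% SDS without proteinase K, sonicate, add 0.1 volume of 2.5 M KCl, and precipitate on ice. Wash and deproteinize the pellet, then quantify your three loci. Omit recovery for the dishes that define peak cleavage complex levels. If recovered samples remain enriched, test further intervals and take the shortest that approaches baseline, because hybrids can decay too.
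8. Crosslink cells expressing catalytically inactive RNase H1 right at the end of the pulse, and immunoprecipitate that protein (R-ChIP). An increase present here and in recovered DRIP samples, but absent after instant lysis, points to loss during extraction.

Report both the pulse and recovery times. The 15-minute figure rests on limited loci and has not been finely optimized, and the role of nicks is an inference, which is why steps 6 to 8 are worthwhile. Hybrid levels can also move during recovery, so rely on R-ChIP for claims about the exact five-minute point.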